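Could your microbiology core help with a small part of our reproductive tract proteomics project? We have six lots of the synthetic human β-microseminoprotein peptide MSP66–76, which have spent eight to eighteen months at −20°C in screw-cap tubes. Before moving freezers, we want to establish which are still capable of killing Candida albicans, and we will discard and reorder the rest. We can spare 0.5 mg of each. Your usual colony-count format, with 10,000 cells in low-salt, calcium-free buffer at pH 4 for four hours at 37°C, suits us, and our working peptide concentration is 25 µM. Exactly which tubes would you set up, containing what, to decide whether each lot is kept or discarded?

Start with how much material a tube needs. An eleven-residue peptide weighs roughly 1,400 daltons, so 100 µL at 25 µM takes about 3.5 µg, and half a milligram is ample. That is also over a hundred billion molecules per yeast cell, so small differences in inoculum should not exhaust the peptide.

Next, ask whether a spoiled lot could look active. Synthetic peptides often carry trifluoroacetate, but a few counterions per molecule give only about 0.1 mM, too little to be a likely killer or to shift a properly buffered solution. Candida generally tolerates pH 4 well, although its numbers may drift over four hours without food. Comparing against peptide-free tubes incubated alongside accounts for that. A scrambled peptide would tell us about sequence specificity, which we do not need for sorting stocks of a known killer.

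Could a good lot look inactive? Ruling out false killing does not establish that a failure means spoiled peptide. Salt, calcium and neutral pH can suppress activity, and although the buffer avoids all three, that says nothing about what is already in the stock. With only 25 µM peptide, micromolar amounts of a bound ion could matter. Adding a chelator would test this, provided we also test it alone, since it can inhibit yeast.

Reasoning stops short of saying that storage causes such masking. That comes from limited experimental work on these peptides, which can go inactive at −20°C and kill again once EDTA is added. Trace calcium is only the inferred cause, and little is known about how fast the loss occurs, so a lot's age is no substitute for the comparison.

Set up 42 tubes in the usual four-hour format: triplicates of every lot at 25 µM with and without 25 µM EDTA, and shared triplicates of solvent alone and EDTA alone. Compare each with its matching control. Keep lots that kill either way, marking any that depend on EDTA, and reorder only those that remain inactive with it.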